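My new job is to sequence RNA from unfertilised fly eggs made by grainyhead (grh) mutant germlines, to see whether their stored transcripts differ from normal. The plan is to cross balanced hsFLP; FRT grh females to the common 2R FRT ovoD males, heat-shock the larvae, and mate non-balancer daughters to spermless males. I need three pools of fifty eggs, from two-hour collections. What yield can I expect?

Everything passes through one off-the-shelf stock, which I'm assuming is ordinary apart from the trait it was built for. Engineering and long keeping leave other changes behind, and their consequences look like part of whatever experiment comes next. I remember a wheat line, used for mapping because it lacks a chromosome segment, that still holds bits of that segment, possibly elsewhere in its genome. Markers end up mapped to the wrong place.

My equivalent is the ovoD chromosome. Wheat can't tell me its flaw, but fly genetics can: it is lethal over grh alleles, probably because the insertion breaks grh. Collecting eggs rather than embryos changes nothing, since it's the mothers that die. I should expect essentially no yield, and that would say nothing about whether oogenesis needs grh.

I'll make the clones with FRT42D grh over FRT42D ubi-GFP, giving hsFLP larvae one to two hours at 37°C on two days running. Heterozygous germlines load GFP into every egg, so I'll pick the dark ones before lysis, calibrating against GFP and non-GFP stocks. Unshocked mothers should lay essentially only bright eggs. A pilot will give me the dark fraction, and I'll plan to screen at least 150 divided by that fraction.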